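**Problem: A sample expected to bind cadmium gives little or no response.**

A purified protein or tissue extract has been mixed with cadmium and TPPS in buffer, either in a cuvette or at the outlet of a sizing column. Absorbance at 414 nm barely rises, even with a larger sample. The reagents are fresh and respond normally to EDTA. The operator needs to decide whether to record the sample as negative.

**Repeat the measurement with 0.1% SDS in the reagent.** Until then, record it as inconclusive. Removing cadmium from TPPS normally moves the band from 432 to 414 nm, but proteins can hold the metal-free dye and shift it back toward longer wavelengths. Real release then goes unseen, and larger samples tend to make matters worse. SDS suppresses the interaction responsible.

1. **Remake the reagent.** Combine 50 mM HEPES–NaOH (pH 8.0), 2 µM TPPS and 6 µM cadmium sulfate. Wait for the 432 nm band, then bring SDS to 0.1%. These are final concentrations.
2. **Verify the detergent level.** Record spectra of cadmium-free dye with and without sample, each with and without SDS. Starting from 0.1%, find the least SDS that keeps the maximum at 414 nm under your heaviest protein load.
3. **Retest purified protein.** Use about 0.05 mg/mL and scan 400–450 nm. A positive gains absorbance at 414 nm and loses it at 432 nm relative to reagent without protein.
4. **Run both controls.** Lysozyme at 0.1 mg/mL should be negative. EDTA added in the presence of the sample must give a 414 nm peak. If it does not, return to step 2. EDTA by itself shows only that the reagent works.
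5. **Retest extracts.** Separate without detergent and feed in the reagent after the column. Follow protein at 225 nm and released dye at 414 nm. Check dye recovery and complex stability at the working flow ratio, because the eluent dilutes the SDS and can change the pH. Collect fractions in another run with the reagent off.

**If the sample remains negative,** binding may still be weak, slow or destroyed by SDS. Excess cadmium may also occupy scarce sites without dye release. These conditions have been tried on few samples and give only qualitative answers, so confirm hits and important negatives by a method free of dye and detergent, such as calorimetry.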